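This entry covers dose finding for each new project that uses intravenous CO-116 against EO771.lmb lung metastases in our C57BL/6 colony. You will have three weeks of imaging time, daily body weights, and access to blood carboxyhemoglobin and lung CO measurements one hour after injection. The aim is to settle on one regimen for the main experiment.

Most people first look for a dose that raises lung CO or carboxyhemoglobin. Here an effective dose may clearly raise neither, so our default is to select on response.

1. Record the selection rule in step 6 before starting, so that results cannot shape it.
2. Assign about six mice per group, beginning at 5 mg/kg three times weekly. Monitor weight to judge tolerability.
3. Pair every dose with its CO-depleted product, because the remainder of the molecule could have effects of its own.
4. Image weekly and fit ln(signal) = a + b×day + c×treatment + d×day×treatment. Use generalized estimating equations clustered by mouse, since repeated images are correlated.
5. Check the response by histology, because light output is an indirect measure of tumor burden.
6. Advance the lowest tolerated dose with a meaningful effect and a 95% confidence interval for d wholly below zero. Do so even if lung CO is flat, since detecting 1 pmol/mg against a standard deviation of 1.5 would take about 36 mice per group.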